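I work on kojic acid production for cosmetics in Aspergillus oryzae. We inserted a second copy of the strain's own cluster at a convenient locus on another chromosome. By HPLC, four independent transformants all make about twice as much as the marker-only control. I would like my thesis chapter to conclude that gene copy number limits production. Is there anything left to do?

A cluster inserted elsewhere changes both copy number and chromosomal context, so your titers could reflect either. Delete the native cluster, confirm that production stops, and put one verified copy at your insertion locus. Ferment several such clones beside your existing strains. If they match the two-copy transformants, relocation suffices. If they match the marker-only control, dosage is supported, and intermediate titers suggest both. The evidence from Streptomyces is thin and varies between labs, so check this in your fungus. Until then, your chapter should name both explanations.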